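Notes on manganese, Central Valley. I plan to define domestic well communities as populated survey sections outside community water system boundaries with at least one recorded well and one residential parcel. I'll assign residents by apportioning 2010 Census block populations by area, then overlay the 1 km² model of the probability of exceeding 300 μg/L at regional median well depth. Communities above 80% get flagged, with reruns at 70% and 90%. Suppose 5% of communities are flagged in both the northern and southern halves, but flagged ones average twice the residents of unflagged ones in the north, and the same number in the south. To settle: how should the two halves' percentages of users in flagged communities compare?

Let's put 100 communities in each half and give an unflagged one a single unit of population. In the south, we have 5 flagged units out of 100. In the north, the five flagged communities hold 10 units and the rest hold 95, so we have 10 out of 105.

Could area apportionment have manufactured that difference? It suits compact, evenly settled blocks, because it assumes uniform density. Rural blocks can be large, with homes clustered along roads, so we will put some people in empty fields or on the wrong side of a water system boundary. However, errors shared by flagged and unflagged communities cancel in the percentage, and scattered errors tend to average out over many sections. To erase the gap, we would need to overcount northern flagged communities about twofold relative to their unflagged neighbours, with no similar bias in the south. Nothing here suggests such a selective error, and requiring a well and a residential parcel already removes the emptiest land.

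We should therefore expect about 9.5% of users in flagged communities in the north and 5% in the south, making the northern share about 1.9 times as large. These figures describe residence in high-probability areas, rather than measured exposure at the tap.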